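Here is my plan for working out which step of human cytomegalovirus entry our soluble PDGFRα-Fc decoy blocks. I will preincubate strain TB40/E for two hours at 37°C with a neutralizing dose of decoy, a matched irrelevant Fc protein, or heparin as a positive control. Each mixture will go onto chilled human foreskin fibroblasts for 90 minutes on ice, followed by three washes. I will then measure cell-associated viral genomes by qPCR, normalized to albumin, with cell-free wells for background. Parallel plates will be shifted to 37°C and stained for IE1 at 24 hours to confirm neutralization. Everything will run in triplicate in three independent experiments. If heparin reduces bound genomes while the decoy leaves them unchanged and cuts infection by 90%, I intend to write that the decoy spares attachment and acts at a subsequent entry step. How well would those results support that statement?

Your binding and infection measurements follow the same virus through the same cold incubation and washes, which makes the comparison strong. But would the virus counted in the cold still be attached at 37°C? Only the infection plates are warmed, and nobody counts the particles that remain on them. This virus attaches in stages, with a loose hold on heparan sulfate preceding tighter receptor binding. A decoy that occupies the receptor binding site could weaken the second stage, while an assay on ice might see little beyond the first. A fall with heparin would not tell you otherwise.

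Your results would therefore leave open that part of the 90% reduction comes from failed stable attachment. I would report that binding on ice was unchanged and hold back the claim that attachment is spared. To settle it, expose cells briefly to treated and control virus at 37°C, wash, and compare total particles per cell. Then use distinct envelope and capsid labels to score the penetrated fraction as a separate measure. The decoy may affect both, and your wording holds only if warm binding is preserved too.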